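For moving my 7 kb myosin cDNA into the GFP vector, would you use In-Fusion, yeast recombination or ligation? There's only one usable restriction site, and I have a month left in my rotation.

I'd use In-Fusion, since it's directional with one site and can give you a verified clone in about a week. Digest the vector completely and gel-purify it. Amplify the cDNA with a high-fidelity enzyme and 15 to 20 bp vector overlaps, checking the GFP frame and stop codon. DpnI-treat, purify, and combine with 100 ng vector at 2:1 molar insert excess for 15 minutes at 50°C. Grow transformants at 30°C and sequence the whole plasmid.

- Yeast recombination is a good fallback if your vector has a yeast origin and marker. It needs about 40 bp overlaps and an extra week.
- Ligation comes last because you must dephosphorylate the vector and screen for orientation.

Order internal primers now too, so you can assemble two overlapping halves if the full-length PCR struggles.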